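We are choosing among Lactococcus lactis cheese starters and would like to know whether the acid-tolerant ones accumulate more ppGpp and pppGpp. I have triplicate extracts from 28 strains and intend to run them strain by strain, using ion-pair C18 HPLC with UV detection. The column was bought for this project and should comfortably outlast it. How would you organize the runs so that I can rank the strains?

A quick ranking could put strains at the bottom merely because they ran late. Within a few dozen injections, ppGpp can split and be underintegrated, probably owing to trapped metals. Check your column's pH limit, then wash with 50 mM EDTA at pH 8.0 after each block of 20–25 injections. Bracket that wash with 5% acetonitrile rinses and reload the ion-pair reagent. Your extracts may foul the column sooner, so watch a ppGpp standard. Also test realistic ppGpp and pppGpp spikes in extract. If either remains unmeasurable, base your ranking on separate anion-exchange runs.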